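A flat optical density curve seems to say that bacteria aren't growing. In dark broth made from wood, that can be wrong. The cells can lighten the liquid, probably by degrading some of its components, and the lost color offsets the cloudiness that they add.

Brain imagers risk the opposite mistake. When a mouse starts running, fluorescence seen through its skull can jump without any change in calcium, possibly because constricting vessels leave less blood to absorb light. In each case, a bystander alters the very light used for measurement.

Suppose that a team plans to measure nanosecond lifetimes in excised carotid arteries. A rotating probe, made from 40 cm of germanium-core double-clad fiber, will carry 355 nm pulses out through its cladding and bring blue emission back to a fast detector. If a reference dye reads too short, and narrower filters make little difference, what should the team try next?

Again, the light must pass through something that isn't optically inert, and the instrument will attribute that material's behavior to the specimen. Broth and blood interfere by absorbing, whereas the fiber emits, in the same colors as artery. Its light makes the average arrival time earlier, so normal wall could appear altered.

The remedy rests on a peculiarity that neither analogy predicts. The fiber's fluorescence comes mainly from the end where the laser enters, as a brief burst. Tissue light is delayed by the journey to the tip and back, about 10 ns per meter of fiber. At 40 cm, the two blur together.

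The team should therefore try more fiber. About 1.6 m gives a 16 ns gap, which can suffice with 1.6 ns pulses and a 150 MHz amplifier. They should analyze only the later pulse, starting in the valley before it. If a saline blank is still decaying there, they should lengthen the fiber further or subtract that blank.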